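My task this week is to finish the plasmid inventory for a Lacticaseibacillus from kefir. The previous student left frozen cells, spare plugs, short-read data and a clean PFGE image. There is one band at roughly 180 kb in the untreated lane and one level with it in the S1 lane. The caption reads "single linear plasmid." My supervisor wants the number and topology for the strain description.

The two bands are level, which means the S1 lane could hold something the untreated lane does not. A large circle can remain in the well until S1 opens it, then run with a linear plasmid of about the same length. Proving that the enzyme works, or that the visible plasmid is linear, would not exclude this. Some circles also band untreated, so both halves of the caption need testing.

1. I'll repeat the lanes with equal loading. A stronger or broader S1 band would hint at overlap, though copy number and loading also affect brightness.
2. I'll assemble the reads and pursue every contig that won't join the chromosome or a known plasmid, particularly any with replication genes. Deep coverage won't sort out replicons for me.
3. For each possible circle, I'll run PCR outward from the contig ends and sequence the junction.
4. The decisive step for overlap is a blot of both lanes with the wells included. Each replicon gets a unique probe, checked for cross-hybridization. A retained circle will mark the untreated well and the S1 band. A different probe marking the band in both lanes would then establish a second plasmid. A borrowed replication-gene probe could miss a divergent replicon.
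5. Labs differ on whether untreated circles stay put, so I'll test topology directly with a single cutter far from any putative ends. One full-length fragment indicates a circle, and two shorter ones indicate a linear plasmid, although my probe may show just one of the pair. An enzyme that cuts the chromosome but spares a retained circle should leave that circle's signal in the well.
6. I'll match every replicon to the gel. Linear plasmids can assemble short, so unequal contig lengths won't rule out co-migration.

Until the assembly is validated, the caption will say "at least one plasmid of approximately 180 kb, possibly linear; a co-migrating plasmid cannot be excluded."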